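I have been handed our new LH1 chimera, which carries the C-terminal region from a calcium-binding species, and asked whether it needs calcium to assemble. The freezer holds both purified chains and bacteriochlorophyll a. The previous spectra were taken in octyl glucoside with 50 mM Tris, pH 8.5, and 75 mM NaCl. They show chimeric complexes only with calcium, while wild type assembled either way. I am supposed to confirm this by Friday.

First I should count ions. Using I = ½Σcz², with molarity c and charge z, I get about 0.09 M. Fragile chimeras can lose all calcium-free assembly by 0.06 M, so a straight repeat could mislead me. Wild type tolerates salt and cannot reassure me, and standard phosphate, near 0.12 M, would be worse.

I will omit NaCl, use 435 mg Tris base plus 221 mg Tris hydrochloride per 100 mL, and compare halves with and without 5 mM CaCl₂, starting near 0.02 M. Evidence for that salt limit is thin, so afterward I will add NaCl back gradually.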